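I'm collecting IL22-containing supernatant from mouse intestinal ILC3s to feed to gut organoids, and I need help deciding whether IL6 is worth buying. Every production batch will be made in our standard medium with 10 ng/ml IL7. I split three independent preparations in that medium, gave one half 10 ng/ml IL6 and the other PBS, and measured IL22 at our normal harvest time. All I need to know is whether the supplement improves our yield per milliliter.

Use the split cultures as they stand. Calculate supplemented minus PBS yield for each preparation, and buy the IL6 if the gain is consistent and justifies its price.

An IL7-free arm with viability checks becomes necessary when you want to claim what IL6 does alone, because any synergy with IL7 stays in that difference. Your batches will always contain IL7, so you have already tested the conditions you will use, and any cooperation counts toward your yield. Record the outcome as the effect of adding IL6 in the presence of 10 ng/ml IL7.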